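A hasty reading of generic proton exchange rates would rule out NMR of a labelled hyaluronan sugar above pH 9. Yet that is where its two linker protons are best seen together, probably because they exchange with water differently from the reference compounds.

Similarly, ordinary mice suggest that a calming drug will have plenty of marble burying to suppress. Nursing mothers with their litters scarcely bury at all, so the test cannot show a reduction. Both predictions wrongly give a new subject the old one's numbers.

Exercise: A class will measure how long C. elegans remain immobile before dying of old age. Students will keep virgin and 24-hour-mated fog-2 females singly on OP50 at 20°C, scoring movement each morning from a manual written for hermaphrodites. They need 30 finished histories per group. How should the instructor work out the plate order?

Solution: The manual, like the reference compounds and ordinary mice, represents a different population. Hermaphrodite losses would suggest about 33 worms per group, which could leave only 14 histories.

The replacement rates are particular to these females. Roughly 55% of virgins can rupture at the vulva, while only about 1% desiccate. Brief mating makes rupture rare, but about half can then hatch larvae internally. Divide 30 by a retention of 0.40 and order plates for 75 worms per group, allowing separately for unsuccessful matings. These rates do not hold in every laboratory, so check them before term by following a pilot until death.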